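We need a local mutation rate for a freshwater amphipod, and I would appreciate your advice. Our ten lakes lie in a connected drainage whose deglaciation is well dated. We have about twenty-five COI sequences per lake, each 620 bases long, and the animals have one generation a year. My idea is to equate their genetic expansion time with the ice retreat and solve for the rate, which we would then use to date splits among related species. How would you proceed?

Successive expansions can each leave a peak in the distribution of pairwise differences, and chance affects which is tallest in a given lake. Arlequin's spatial model fits just one nonzero peak and can pass despite another. If τ follows a peak three times older than the ice retreat, your rate will be three times too fast, and every split three times too young.

First, superimpose the fit on each lake's distribution and record where τ lands. Then pool the drainage to reveal peaks that some lakes have lost, verifying that they also occur within lakes.

Should one well-fitted peak appear throughout, carry τ and its bootstrap interval forward. Should two recur, don't calibrate on mean τ. Generate 1,000 spatial coalescent replicates under one expansion and another 1,000 under two, with your sample sizes and times based on the peaks. See which reproduces your curves, using the mean, the 95% envelope and the variation among runs.

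Finally, calculate μ = mode × g/(2LT) per base per generation, with g = 1, L = 620 and T the years since deglaciation. You need independent grounds for calling a peak postglacial; otherwise, report both rates. Tuned simulations are weak evidence, and secondary contact could mean a peak records divergence, so map the haplotype groups and check nuclear markers before exporting the rate.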